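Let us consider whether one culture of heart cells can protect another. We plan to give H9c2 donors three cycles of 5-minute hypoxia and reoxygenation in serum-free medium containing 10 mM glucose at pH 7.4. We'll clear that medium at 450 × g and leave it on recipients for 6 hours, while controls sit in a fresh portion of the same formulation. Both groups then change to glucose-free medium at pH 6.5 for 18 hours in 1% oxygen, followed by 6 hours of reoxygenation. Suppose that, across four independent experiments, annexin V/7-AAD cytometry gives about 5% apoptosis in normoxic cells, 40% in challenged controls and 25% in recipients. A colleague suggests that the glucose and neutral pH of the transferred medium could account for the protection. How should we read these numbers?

I start with what each group actually sits in. Glucose and neutral pH could certainly help a cell facing starvation and acid, for instance by letting it store glycogen beforehand. But the controls spend the same six hours in the same formulation, and both groups then change to the same glucose-free medium at pH 6.5. Any residue left after that change should also be alike.

Does the match survive contact with the donors? They have the medium for roughly half an hour, which should consume only a small fraction of 10 mM glucose and release little acid relative to the buffer. If anything, recipients get slightly less glucose and a slightly lower pH. To explain a fall from 40% to 25% apoptosis, those small shifts would have to act as a strong preconditioning stimulus themselves, which I find unlikely. Serum withdrawal is shared too, so I expect the effects of the formulation to cancel.

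What does not cancel is that one medium has been on cells and the other has not. H9c2 cells release proteins, metabolites and vesicles even without hypoxia, and a 450 × g spin removes cells while leaving those behind. Ordinary release could supply some or all of the benefit. That limits what I can say about the hypoxic cycles, although it would still be one culture protecting another.

I therefore read the numbers as real protection by donor-conditioned medium, which the glucose and neutral pH do not explain. Apoptosis falls by 15 percentage points, about 38% of the challenged control level, or about 43% of the excess above the normoxic baseline. If I wanted to claim further that preconditioning the donors creates the protective activity, I would add medium from donors held in normoxia for the same time and handled identically.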